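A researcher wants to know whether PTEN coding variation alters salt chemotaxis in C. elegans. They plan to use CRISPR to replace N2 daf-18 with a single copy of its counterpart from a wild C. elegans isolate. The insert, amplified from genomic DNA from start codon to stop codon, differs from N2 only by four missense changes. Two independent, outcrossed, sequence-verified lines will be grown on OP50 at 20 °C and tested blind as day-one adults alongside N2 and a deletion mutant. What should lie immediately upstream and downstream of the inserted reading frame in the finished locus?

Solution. The aim is to attribute any chemotaxis difference to four amino acid substitutions, so the flanking sequences should be chosen to keep expression as close to that of N2 as possible. The question is whether anything about this insert requires departing from the existing arrangement.

One possibility is that the incoming gene needs help being expressed. A cDNA or a gene from another species might warrant added introns or codon adjustment. This insert, however, is C. elegans genomic DNA, and its introns are identical to those of N2. It retains the usual splice sites and any intronic regulatory elements, so there is nothing to compensate for.

Another is that the wild allele should bring its own promoter and downstream sequence. That would suit a study of the whole natural haplotype, but here it could mix regulatory variation with coding variation. A neuronal promoter or a generic unc-54 3′ UTR would be less suitable still, since salt chemotaxis is sensitive to insulin and PI3K signaling, and changing where or how much DAF-18 is made could itself alter behavior.

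Transcript processing could also matter if the replacement removed a trans-splice acceptor or polyadenylation signal. Those lie outside the interval from start codon to stop codon, so an exact exchange preserves them, along with the relationship to neighboring genes. Finally, unintended editing changes could mimic an allele effect, but sequence verification and two independent, outcrossed lines already address that. Unedited N2 is consequently an appropriate comparator, with the deletion mutant providing the reference for loss of function.

The finished locus should have the native N2 daf-18 5′ UTR and promoter region immediately upstream of the start codon, and the native N2 daf-18 3′ UTR and downstream sequence immediately after the stop codon. Both junctions should be seamless, leaving a locus that differs from N2 only at the four missense sites. This is the standard allele replacement, and there is very little doubt that it is right here.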